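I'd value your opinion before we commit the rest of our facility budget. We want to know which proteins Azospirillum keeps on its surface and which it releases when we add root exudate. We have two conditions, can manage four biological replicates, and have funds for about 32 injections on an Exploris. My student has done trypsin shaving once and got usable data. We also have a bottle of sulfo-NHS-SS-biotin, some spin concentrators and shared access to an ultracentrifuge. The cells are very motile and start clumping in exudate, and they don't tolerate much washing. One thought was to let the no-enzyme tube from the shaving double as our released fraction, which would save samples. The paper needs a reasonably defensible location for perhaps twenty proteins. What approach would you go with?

I'd use shaving for the surface and collect the culture supernatant separately for released proteins. Keep the no-enzyme tube as a control, because it shows what leaks or sheds during a short incubation in buffer, whereas anything released in response to exudate leaves with the spent medium. That tube may contain almost no detectable secreted protein.

Three fractions, two conditions and four replicates take 24 injections. I'd spend the remaining eight on a four-injection pilot, two exudate-only blanks and a pooled whole-cell lysate per condition.

1. Grow the cells in defined medium and harvest at a matched growth stage, before heavy clumping if your biology allows. Take all three fractions from each culture.
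2. Pellet gently, at about 3,000 g for 10 minutes. Pass the supernatant through a low-binding 0.22 µm filter, since swimmers escape pellets, then concentrate 20 to 50 mL on a 3 kDa membrane and digest.
3. Wash the cells once in buffered isotonic solution and split them, using wide-bore tips. Incubate with or without about 5 µg/mL trypsin at 30 °C, comparing 5 and 15 minutes in the pilot.
4. Spin, filter and finish digesting both supernatants identically. Check cell integrity with propidium iodide, as clumping makes plate counts unreliable.
5. Randomise the run order, use DIA if the facility supports it, and include the plant proteome in the search.

Classify hits as surface-anchored, soluble secreted or cytoplasmic first. Call a protein surface-exposed when it is enriched over the no-enzyme control in at least three replicates and has a plausible surface anchor. Soluble secreted proteins may also appear only with trypsin, since the protease can change what is released or recovered. Report those as showing protease-dependent recovery, and look for them in the culture supernatant. Call a protein released when its supernatant-to-lysate ratio clearly exceeds that of ribosomal proteins and EF-Tu. Some will be both surface-exposed and released, and clumping alone can reduce trypsin access.

Biotinylation is my fallback if shaving yields too little, but it needs more washing and can label periplasmic proteins. Use the ultracentrifuge if porins dominate the supernatant and you need to separate vesicles from soluble proteins. For the two or three proteins central to the paper, add immunofluorescence on unpermeabilised cells.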